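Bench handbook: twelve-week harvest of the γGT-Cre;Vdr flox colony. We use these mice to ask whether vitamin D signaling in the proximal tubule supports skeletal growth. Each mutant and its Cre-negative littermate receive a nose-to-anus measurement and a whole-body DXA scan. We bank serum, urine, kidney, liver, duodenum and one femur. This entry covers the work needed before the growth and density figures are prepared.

1. Inspect every tail and radiograph every spine, recording curls, wedging and fusion by genotype. Outwardly normal mice can hide defects that shorten the trunk and push projected density either way.
2. Take lumbosacral spine with clean instruments, separating cord from bone. γGT-Cre can recombine in the spine despite a negative femur, which has a different embryonic origin.
3. Run excision PCR on spine, femur, soft organs and ear from several mutants, including any deformed ones. Kidney provides the positive control. Ear screens for germline deletion, whereas a tail band might be regional.
4. Plot limb results separately. A positive spine makes body length and whole-body DXA potentially confounded, so excision-negative bones and serum minerals and hormones must carry the renal claim.
5. Follow a positive spine with a reporter cross and an independent proximal tubule driver. These show which cells recombine and whether the phenotype follows renal loss. Evidence for spinal activity is narrow, and its consequences for Vdr need testing.
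6. If no spine was saved, list the tissues tested and state that axial deletion remains possible, so readers do not assume otherwise.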